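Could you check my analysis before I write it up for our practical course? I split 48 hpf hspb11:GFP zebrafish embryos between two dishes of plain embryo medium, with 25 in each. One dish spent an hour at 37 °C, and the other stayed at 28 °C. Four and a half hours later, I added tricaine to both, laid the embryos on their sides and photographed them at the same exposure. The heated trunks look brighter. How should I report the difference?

A hasty verdict would reject these images because tricaine appears in the protocol, and you would lose a sound experiment. The anesthetic causes trouble when it is present during heating. This reporter appears to respond to the muscle activity that warmth provokes, so embryos held still for that hour can end up no brighter than controls. Yours were heated in plain medium and received tricaine only for photography, which is the correct order.

Go ahead with the ordinary analysis. Outline the same trunk region in every image, including both muscle and notochord if that is convenient. Check that no pixels are saturated, subtract the background, and record one mean intensity per embryo. Divide the mean of the heated group by the mean of the 28 °C group, and show the individual values alongside that ratio.

Report it as fold induction after one hour at 37 °C. State in the course handout when the tricaine goes in, so that students keep your sequence. The anesthesia gives you no reason to repeat anything.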